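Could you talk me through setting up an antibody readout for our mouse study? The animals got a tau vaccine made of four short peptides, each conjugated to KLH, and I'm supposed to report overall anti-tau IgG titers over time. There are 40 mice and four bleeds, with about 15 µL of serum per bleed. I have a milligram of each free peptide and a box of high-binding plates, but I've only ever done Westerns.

I'd run an indirect ELISA, which works much like a Western in a well. Coat with the free peptides so you don't measure anti-KLH antibodies. A pool gives one overall titer, but check each peptide first, since short ones can stick poorly or compete.

1. Dissolve the peptides at 1 to 2 mg/mL in water, using DMSO if needed, and freeze aliquots.
2. Coat 50 µL per well at 2 µg/mL of each peptide in carbonate buffer, pH 9.6, overnight at 4 °C.
3. Wash three times with PBS containing 0.05% Tween 20, then block for an hour with 200 µL of 1% BSA in PBS.
4. Dilute 2 µL of serum into 198 µL of blocker with Tween and make an eight-point, fourfold series. Incubate 50 µL per well in duplicate for two hours at room temperature.
5. Wash, then add 50 µL of Fc-specific anti-mouse IgG HRP, typically at 1:5,000, for an hour.
6. Wash five times, develop with 50 µL of TMB for about ten minutes, stop with 50 µL of 1 M sulfuric acid, and read at 450 nm.

Pilot this with pooled late serum on each peptide, the mix, and uncoated wells. If the mix reads well below the best single peptide, run them separately. If one gives nothing, try a biotinylated version on streptavidin or a BSA conjugate before calling it nonimmunogenic. Use a different linker from the vaccine's, since mice respond to linkers too.

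Budget about 40 plates, one per mouse, with all four bleeds, blanks, preimmune or control serum, and a reference pool. Define titer as the interpolated reciprocal dilution at a fixed OD safely above the negatives, such as 0.2, and plot geometric means with confidence intervals.

Recombinant tau at 1 µg/mL is the better coat for showing recognition of the whole protein, provided it contains your epitopes, including any phosphorylation.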